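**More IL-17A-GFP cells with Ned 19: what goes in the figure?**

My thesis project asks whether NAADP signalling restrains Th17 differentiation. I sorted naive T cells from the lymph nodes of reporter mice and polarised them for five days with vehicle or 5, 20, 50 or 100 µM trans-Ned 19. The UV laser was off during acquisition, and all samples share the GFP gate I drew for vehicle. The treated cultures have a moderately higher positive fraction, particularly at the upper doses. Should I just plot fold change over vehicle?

**Best answer**

That plot could count drug-loaded negative cells as IL-17A producers. Trans-Ned 19 is excited in the UV, yet it can still add signal to the GFP channel with that laser off. As the dose rises, more of the negative population slides across your fixed gate, and it will do so every time you repeat the experiment.

Your present files leave the question open. The essential change is to rerun with GFP-negative cells at every concentration.

1. Polarise cells from a non-reporter mouse with vehicle and 5, 20, 50 and 100 µM. Give them the same stimulation, five-day exposure, washes and cytometer settings as the reporter cells.
2. Continue to avoid the UV laser and its channels, but look for compound signal in all the other detectors.
3. Draw five gates, each at the 99.5th percentile of one non-reporter sample.
4. Pair them strictly, so that the 20 µM gate is used only on 20 µM reporter cells, and so on. These percentages go in your figure.
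5. If you show brightness, subtract the paired negative median using linear values, because GFP-positive cells carry drug as well.

Next, test your old vehicle gate on the treated non-reporter cells and call the fraction inside it f. If f climbs as much as your original result did, fluorescence from the drug may be the whole explanation. Assuming real positives clear that gate, (observed − f)/(1 − f) should land near your newly gated fraction.

Only one lab's evidence underlies this warning, and your machine may differ. If the negatives stay put at all doses, your shared gate is fine.

You may well have real induction on top of background. Support it with ELISA and with BZ194, which needs about ten times the concentration. Measure proliferation too, and interpret your top doses separately, since 50 µM tends to reduce division whereas 100 µM can stop it.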